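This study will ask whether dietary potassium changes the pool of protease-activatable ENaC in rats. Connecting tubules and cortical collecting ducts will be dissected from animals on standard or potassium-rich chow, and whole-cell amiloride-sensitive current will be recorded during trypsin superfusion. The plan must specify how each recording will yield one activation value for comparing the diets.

These are native tubules, so neither a plateau nor a steady baseline can be assumed. In mice, trypsin responses usually peak and fade, making late readings too low, while spontaneous increases around the connecting tubule–collecting duct junction inflate ratios.

We will check both risks in rats with 10–15-minute treated and mock pilots for each segment and diet, cycling amiloride throughout. Sustained plateaus and flat mocks everywhere will permit plateau-to-baseline ratios. If responses fade, all groups will be read at one early time near the peak, normalized to −1 minute. If mocks drift, we will subtract their mean normalized value at the reading time.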